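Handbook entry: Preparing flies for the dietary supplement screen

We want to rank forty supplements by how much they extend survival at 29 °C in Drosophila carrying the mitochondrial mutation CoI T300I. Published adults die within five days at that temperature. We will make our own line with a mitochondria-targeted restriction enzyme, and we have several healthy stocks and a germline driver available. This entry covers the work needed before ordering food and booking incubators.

1. Sequence the mtDNA coding region of each possible mother stock, including the driver, and compare it with the original mutant's. T300I is lethal with leucine at CoIII residue 109, but the more common proline rescues it. Both kinds of donor look healthy, so choosing by vigor will probably leave the supplements nothing to rescue.
2. Take the closest match that is homoplasmic for leucine 109. This choice decides whether the screen can work.
3. Use females of that lineage in every cross, and bring transgenes in through males, because only mothers transmit mtDNA.
4. Confirm both sites and homoplasmy in recovered lines, since T300I alone does not predict death.
5. Backcross the mutant and a donor control to males of one stock, so that nuclear differences do not confound survival.
6. Test untreated adults at 29 °C before ordering, because the scoring schedule assumes early death. If they outlive five days, recheck CoIII. If it encodes proline, remake the line from a leucine donor, as backcrossing to males cannot repair it.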